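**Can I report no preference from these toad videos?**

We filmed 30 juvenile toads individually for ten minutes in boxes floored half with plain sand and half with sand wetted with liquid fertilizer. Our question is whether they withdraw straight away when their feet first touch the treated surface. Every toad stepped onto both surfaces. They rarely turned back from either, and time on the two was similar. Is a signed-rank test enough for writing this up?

**Best answer**

Yes, go ahead. Brief recordings cause trouble when people use them to infer where toads will spend the day. Resting preferences can take hours to appear, so that claim needs about 24 hours of observation, however many frames you collect. You are asking about withdrawal at first touch, and every animal touched the fertilizer on camera. Your recordings therefore contain the whole event of interest.

Leave out a narrow strip along the dividing line, and work out each toad's percentage as 100 × fertilizer time / (fertilizer time + plain time). Run the Wilcoxon signed-rank test on those 30 values against 50%, and include a confidence interval.

Report the turning back as well, since it bears most directly on your question. Apply one definition of withdrawal to both surfaces, and count how many toads withdrew on first stepping onto each.

If the analysis agrees with your impression, write, "We detected no immediate withdrawal from fertilized sand and no side preference during ten minutes." That conclusion needs no longer recording.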